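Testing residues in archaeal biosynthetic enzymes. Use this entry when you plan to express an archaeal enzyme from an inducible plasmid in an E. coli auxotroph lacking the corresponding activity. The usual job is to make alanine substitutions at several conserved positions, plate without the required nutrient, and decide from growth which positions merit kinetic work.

1. Prepare selective plates both with and without inducer. Induction lets the esterase BioV complement ΔbioH even without its catalytic serine, and our enzymes are not necessarily exempt. Whether that rescue owes more to low biotin demand or to some quirk of BioV, you need the same two plates to check yours.

2. Streak every mutant beside wild type and empty vector, and repeat on supplemented agar. These controls distinguish failed complementation from poor viability and reveal background growth.

3. Read the uninduced plate if the wild type grows there. This is the essential step, because plentiful protein can make weak activity look adequate.

4. If the wild type needs inducer, try increasing it from zero to the first dose that works. If every mutant grows uninduced, try a lower-copy vector. Either change lowers expression from the usual level and stands some chance of exposing a defect.

5. Never eliminate a position on induced growth alone. When a mutant needs inducer and the wild type does not, it may lack a catalytic residue, so send it for kinetics along with those that fail on both plates.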